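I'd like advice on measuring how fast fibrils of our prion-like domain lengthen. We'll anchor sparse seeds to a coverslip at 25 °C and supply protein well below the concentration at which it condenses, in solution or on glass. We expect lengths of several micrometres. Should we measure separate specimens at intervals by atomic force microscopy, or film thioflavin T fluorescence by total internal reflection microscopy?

Timing assembly from stained images can go wrong when the objects watched are bright before they contain any product. Condensates are like this, and can look unchanged while the sample forms amyloid, for reasons still unknown. Their conversion is timed by a bulk fluorescence half-time and confirmed by electron microscopy.

That difficulty requires droplets, however, and at your concentration there are none. The fluorescent threads will be the fibrils themselves, and their advancing ends give the quantity you want.

I'd film them, since separate specimens wouldn't let you follow an individual fibril. Keep the protein supply and temperature steady, track well-separated fibrils, and take each growth rate from a plot of length against time.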